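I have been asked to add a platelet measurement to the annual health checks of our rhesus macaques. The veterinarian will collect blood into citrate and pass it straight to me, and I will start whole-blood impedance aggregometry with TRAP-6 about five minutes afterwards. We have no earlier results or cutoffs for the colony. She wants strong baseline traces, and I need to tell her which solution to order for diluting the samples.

My instinct is to replace the calcium that citrate binds, but our samples will barely have rested. In human blood, saline with 3 mM CaCl₂ helps after half an hour. At five minutes, its TRAP response is down by about 30%, while plain saline already gives its full response and appears to come out ahead.

I will provisionally dilute 1:1 with warm, calcium-free 154 mM NaCl. The human evidence is thin and may not transfer, so I will first compare both diluents on split samples from several macaques at five and 30 minutes.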